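Skimming, I took more crosslinker to mean a tighter polymer network. Yet surplus 1,3-diaminopropane makes acetoacetate polymers soften at lower temperatures, probably because linkers attached at one end curl into rings and waste attachment sites.

Yeast gene arrays surprised me too. Nicking the DNA on both sides adds repeats, but two strong nicks can add fewer than a strong and a weak one, possibly because simultaneous breaks frustrate repair. In both cases, something helpful can be oversupplied.

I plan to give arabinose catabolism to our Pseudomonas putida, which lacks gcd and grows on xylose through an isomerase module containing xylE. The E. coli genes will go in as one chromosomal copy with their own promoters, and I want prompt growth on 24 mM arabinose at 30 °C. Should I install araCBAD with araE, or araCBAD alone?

The first design adds capacity to a step that may have enough, which is how both those systems lose output. Transport would be my surplus linker or second strong nick, though I can claim no common mechanism. I could get slow starts and wrongly blame the enzymes.

In P. taiwanensis with such a module, even one natively regulated araE can impair arabinose growth, probably through overexpression, while araCBAD suffices. Labs disagree, and for my species this is only a suspicion.

So I'll build araCBAD alone and check it against a separate araE variant. Unlike the linker, the transporter may be entirely dispensable. I'll follow independent clones on arabinose and glucose for up to a week, recording lag apart from rate. Only if the minimal cassette fails will I try graded, weak transporter expression.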